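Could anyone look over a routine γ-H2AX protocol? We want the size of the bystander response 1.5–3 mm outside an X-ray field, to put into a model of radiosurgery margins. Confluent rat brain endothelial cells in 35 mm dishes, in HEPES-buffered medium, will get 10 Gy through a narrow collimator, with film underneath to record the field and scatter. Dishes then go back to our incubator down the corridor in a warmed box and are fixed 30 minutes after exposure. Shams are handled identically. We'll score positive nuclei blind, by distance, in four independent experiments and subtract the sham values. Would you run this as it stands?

The quantity wanted is a response at a given distance, so I need each cell's position to reflect the signal it would receive from the field. Thirty minutes suits direct γ-H2AX induction, though it gives only an early snapshot of bystander signalling. Confluence limits S-phase background, HEPES and the warmed box limit pH and temperature changes, and blind scoring with shams covers ordinary handling stress.

Scatter matters more, since even 1% of 10 Gy produces detectable foci and sham subtraction will not remove them. The film records that dose, however, so its contribution can be estimated.

Then there is the walk down the corridor. Bystander signals travel through gap junctions and through the medium. In still liquid, a small molecule diffuses roughly one to two millimetres in 30 minutes, and a protein considerably less, so the scoring band lies just where the concentration should be falling steeply. Carrying a 35 mm dish sloshes medium across centimetres in seconds. Whatever has been released by then could reach cells it otherwise would not, or be diluted away from those nearby. Shams cannot correct for this because they have no irradiated source to redistribute, and four experiments would simply repeat the distortion. Tissue has no equivalent stirred layer, so the error would pass into the margin model.

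I am confident that carrying mixes the medium, and less sure how much that changes the response, since junctional signalling may dominate. Still, it threatens the very number being sought, so I would not run this unchanged. Keep the dishes warm and unmoved at the irradiation position for the full 30 minutes and fix them there, treating shams likewise. Then use a uniform low-dose series to convert the film readings into the response expected from scatter, and subtract that before calling the remainder a bystander effect.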